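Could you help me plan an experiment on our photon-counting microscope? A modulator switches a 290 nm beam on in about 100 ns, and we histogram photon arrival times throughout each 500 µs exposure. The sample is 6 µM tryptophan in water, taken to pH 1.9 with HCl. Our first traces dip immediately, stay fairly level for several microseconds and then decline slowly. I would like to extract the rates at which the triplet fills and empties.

The detail that matters is that your acid contains no buffer. Excitation probably lowers tryptophan's carboxyl pKa from about 2.5 to about 1, turning dim cations into brighter zwitterions that are slow to regain a proton. Fluorescence therefore climbs over 0.5–10 µs, just as triplet filling pulls it down. Your level stretch could be the two cancelling, and fitting it would give too little triplet or none. This happens in the solution, so it affects direct time traces as well as pulse-averaged measurements.

1. Remake the sample in 40 mM HEPES. Use 0.477 g per 50 mL and titrate to pH 1.9 with HCl before topping up. Although far from its usual buffering range, HEPES evidently speeds proton exchange about fortyfold, leaving negligible brightening.
2. At full power, record traces with 0, 5, 10, 20, 30 and 40 mM HEPES. Require the shape to stop changing, because even a falling trace can conceal some rise.
3. Collect buffered traces at several irradiances from about 5 to 90 kW/cm². Space exposures 50 ms apart for a 1% duty cycle, and include a deoxygenated sample to enlarge the triplet signal.
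4. Measure the fluorescence lifetime τ at this pH. Cations live about 1 ns, so borrowing the neutral 3 ns makes the intersystem crossing rate, kisc, up to threefold too small.
5. Fit all traces together with a triplet, a radical relaxing in 60–100 µs and a slower dark state. Below saturation, the triplet fills at b = σΦ·τ·kisc, where σΦ is the excitation rate. With decay rate kt, it relaxes at b + kt and has amplitude b/(b + kt).

For orientation, neutral solutions in air have kisc near 28 µs⁻¹ and kt near 0.74 µs⁻¹, but neither is independently established in acid. Your modulator is too slow to resolve a protonated triplet lasting about 26 ns.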